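When does equal treatment give a misleading ranking? In molecular simulations, charges are often reduced by one customary factor. That factor can describe magnesium acceptably while making calcium bind too weakly, probably because bound calcium keeps more of its charge. A binding site then appears to prefer magnesium.

Maize breeders screen kernels for resistance to mould contamination at one customary temperature. A line that excels there can lose its advantage in hotter conditions, probably because heat weakens its defences. Both rankings depend on a setting to which the candidates respond differently.

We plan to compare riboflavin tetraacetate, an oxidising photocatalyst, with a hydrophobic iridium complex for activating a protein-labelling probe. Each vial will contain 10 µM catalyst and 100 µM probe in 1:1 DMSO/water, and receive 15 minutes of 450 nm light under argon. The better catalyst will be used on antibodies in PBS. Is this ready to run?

One medium is serving two different chemistries, so whichever tolerates it less will be underrated.

| Part | Simulation | Maize | This screen |
|---|---|---|---|
| Candidates | Two ions | Breeding lines | Two catalysts |
| Shared setting | Charge factor | Temperature | 50% DMSO |
| Possible false favourite | Magnesium | Heat-sensitive line | Iridium |

The analogy cannot identify the loser, but a chemical relative offers a clue. Under illumination, deazaflavin turns DMSO into dimethyl sulfone and consequently breaks down sooner, so DMSO-rich screens undersell it. Riboflavin tetraacetate may suffer similarly and be dropped needlessly, although that remains a suspicion.

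Before running, add the aqueous condition appropriate for deazaflavin: 980 µL PBS with 10 µL each of 10 mM probe and 1 mM catalyst in DMSO, leaving 2% carryover. Sample both media at 1, 2, 5 and 15 minutes. Compare absorption spectra before and after irradiation, and look for sulfone near 3.1 ppm by ¹H NMR. If the suspicion is right, the DMSO-rich vials should show sulfone, greater bleaching and poorer conversion. Base the flavin's assessment on PBS.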